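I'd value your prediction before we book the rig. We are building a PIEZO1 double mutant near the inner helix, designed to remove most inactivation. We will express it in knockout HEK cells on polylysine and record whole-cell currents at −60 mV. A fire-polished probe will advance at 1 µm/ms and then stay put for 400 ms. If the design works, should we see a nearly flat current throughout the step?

When an output promptly follows its input, a fading input can spoil a plateau, and you are guaranteeing only a plateau in position. Press quickly into a material that is partly elastic and partly viscous, and the force spikes and then subsides. Even a detector that never tires will report a transient.

Your cell is such a material, so channels that fail to inactivate will probably still close by deactivation as the load eases. I would not count on a flat trace. You may see some slowing, especially if the mutations also slow deactivation, but you could see little change and decide that a successful design had failed.

A strongly impaired PIEZO1 mutant can have a wild-type time constant when poked. This isn't a uniform finding across laboratories, so check it on your construct by booking pressure clamp as the primary experiment.

Record cell-attached in high-potassium bath at −60 mV. Give 500 ms suction steps up to about −80 mmHg, each preceded by one second at +5 mmHg, and allow time for recovery. Near saturation, peak divided by end current should be about 5 for wild type and nearer 2, or lower, if your design works. Patches adapt too, so confirm with a −60 mmHg pulse delivered immediately after 500 ms at −20 mmHg. Wild type may keep about half of its unconditioned peak, whereas your mutant should keep most of it.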